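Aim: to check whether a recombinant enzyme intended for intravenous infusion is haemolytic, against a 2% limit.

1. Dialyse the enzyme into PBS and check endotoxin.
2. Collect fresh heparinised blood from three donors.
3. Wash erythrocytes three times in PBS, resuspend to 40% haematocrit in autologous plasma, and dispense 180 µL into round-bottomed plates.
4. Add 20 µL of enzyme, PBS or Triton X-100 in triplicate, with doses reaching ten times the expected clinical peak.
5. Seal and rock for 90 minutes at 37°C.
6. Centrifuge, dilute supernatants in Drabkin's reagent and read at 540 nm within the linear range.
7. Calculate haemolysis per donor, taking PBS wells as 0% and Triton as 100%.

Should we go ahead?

An enzyme could damage red cells through its catalytic activity, so I first want to know whether these wells let it work. Washed cells in buffer might miss an enzyme that needs calcium, magnesium or a circulating substrate to form a lytic product. Here, though, the cells go back into autologous plasma, and heparin leaves divalent cations available where EDTA or citrate would bind them. Fresh plasma also supplies albumin, lipoproteins, natural inhibitors and complement. Heparin can dampen complement and bind some proteins, but nothing stated makes that a reason to change anticoagulant.

Next I wonder whether the readout could hide damage. An enzyme generating oxidants might convert released haemoglobin to methaemoglobin, distorting a direct oxyhaemoglobin reading. Drabkin's reagent converts both to the same cyanide complex, which largely removes that concern. Plasma colour and handling lysis also contribute absorbance, but each donor's PBS wells share that background. Dialysis makes PBS the proper vehicle control, although the result will describe the protein itself and not its final excipients.

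The dense suspension makes me check the measuring range. The final haematocrit is 36%, or roughly 120 g/L of haemoglobin, so 2% lysis should put roughly 3 to 4 g/L into the supernatant. That is readily measurable above normal plasma background. The Triton wells will be far darker, but dilution into the linear range deals with that. Sealing limits evaporation, and rocking limits settling.

Finally, ninety minutes with three donors cannot exclude delayed immune haemolysis or susceptibility in uncommon patient groups. Those are separate questions from this screen, and I have no stated mechanism that points towards them.

I would go ahead as planned. I am fairly confident that the risk of missing direct haemolysis above 2% is low, because the enzyme is tested in nearly physiological blood at up to ten times its expected peak.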